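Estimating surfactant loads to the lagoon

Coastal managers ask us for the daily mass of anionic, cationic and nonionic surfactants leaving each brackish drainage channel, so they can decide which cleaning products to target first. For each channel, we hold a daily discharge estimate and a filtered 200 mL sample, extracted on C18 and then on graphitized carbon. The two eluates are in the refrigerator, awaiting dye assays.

A hasty estimate from pooled eluates could dismiss cationic products and blame the wrong class. Anionics mask cationics in dye assays, sometimes completely, while cationics inflate cobalt thiocyanate readings of nonionics. Multiplying by discharge carries those errors into the ranking.

1. Dry each eluate separately and redissolve it in a measured volume of about 4 mL of water. This keeps most recovered anionics, from C18, away from most recovered cationics, from carbon.
2. Run all three assays on both extracts, with cartridge blanks, because the separation is partial.
3. For each class, calculate (C₁V₁ + C₂V₂)/V_sample from the extract concentrations and volumes. Multiply mg/L by discharge in m³/day to obtain g/day.
4. Spike replicate extracts with cationic standard to reveal remaining masking. Flag nonionic values where cationics are comparably concentrated.
5. Process a mixed standard in salt water, since evidence on recovery is limited and unequal losses can change the ranking. Report cationic loads as likely underestimates, and never enter a nondetect as proof of zero load.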